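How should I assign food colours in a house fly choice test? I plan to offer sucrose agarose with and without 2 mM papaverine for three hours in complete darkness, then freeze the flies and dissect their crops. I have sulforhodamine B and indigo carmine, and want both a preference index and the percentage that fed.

Most people would worry about flies choosing by sight, but darkness takes care of that. Look instead at the contact between your treatment and your means of detection. A treatment can change how much signal each event yields. For example, drugs used to test a protein's chromosome binding can also increase its production from an introduced gene, possibly masking weaker binding.

Your signal is colour per meal. In fruit fly assays, papaverine lowers indigo carmine's visibility over time, an effect still unexplained. If that carries over, blue papaverine meals will be missed, making avoidance too strong and the percentage fed too low.

So always give papaverine the sulforhodamine B and plain sucrose the indigo carmine, starting at 0.5 and 0.25 mg/mL respectively. Don't swap, and measure dye preference with sucrose alone. Beforehand, compare fresh and assay-aged dyed foods with and without papaverine, and confirm that each, fed alone, colours the crop.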